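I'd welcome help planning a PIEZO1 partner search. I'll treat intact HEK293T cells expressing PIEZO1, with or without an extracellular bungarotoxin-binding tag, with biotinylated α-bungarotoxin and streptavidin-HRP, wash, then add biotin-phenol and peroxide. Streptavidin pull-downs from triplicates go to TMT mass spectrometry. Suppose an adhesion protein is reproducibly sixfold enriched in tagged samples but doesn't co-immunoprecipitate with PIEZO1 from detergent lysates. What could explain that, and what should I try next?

A tagged PIEZO1 molecule first binds toxin and then streptavidin-HRP. Some of each reagent will stick elsewhere on the cell, but untagged cells experience the same exposure. Background binding would have to differ severalfold between otherwise matched cells to produce this enrichment, so it is an unlikely explanation.

During incubation and washing, the channel continues to diffuse, and multivalent streptavidin could cluster it or encourage uptake. Washing may also briefly open it. These events would have to relocate much of the labelled channel to create a false neighbour, which is unlikely with short, cold incubations and gentle handling. When peroxide arrives, the channel should therefore still be largely at the surface, where short-lived radicals mark exposed proteins within roughly tens to a few hundred nanometres.

At lysis, its surroundings change abruptly. Detergent removes the bilayer, cytoskeletal attachments break, and diluted partners dissociate during prolonged binding and washing. The adhesion protein keeps its covalent biotin whether or not it stays with PIEZO1.

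The likeliest reading is therefore a real neighbour that either binds weakly, needs the membrane to bind, or shares a membrane domain without direct contact. The next step is to confirm that its surface abundance is similar in tagged and untagged cells and that it actually dissolves in the lysis buffer. Co-immunoprecipitation can then be repeated with mild detergent and prior DTSSP crosslinking. Labelling from an unrelated tagged membrane protein would test specificity, FRET would test close approach, and indentation currents after knockdown or co-expression would test functional relevance.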